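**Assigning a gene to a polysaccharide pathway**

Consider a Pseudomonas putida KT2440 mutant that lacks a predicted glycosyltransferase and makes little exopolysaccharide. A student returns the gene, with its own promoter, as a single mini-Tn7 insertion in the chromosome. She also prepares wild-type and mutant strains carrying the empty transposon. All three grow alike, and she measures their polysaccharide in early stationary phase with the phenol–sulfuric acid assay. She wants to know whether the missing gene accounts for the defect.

The analysis depends on how the gene is expressed. With a multicopy, inducible plasmid, leakage may be enough for rescue, while induction may yield so much enzyme that production falls again. Such designs require testing with and without inducer, in the wild type as well as the mutant.

Here there is one chromosomal copy under its native promoter. Neither plasmid copy number nor induction is driving expression upward, so the ordinary three-strain comparison is appropriate.

Divide each polysaccharide measurement by cell density and average across independent cultures. Then calculate percent rescue as 100 × (C − M)/(W − M), where C is the complemented mutant, and M and W are the mutant and wild type carrying the empty transposon.

A reproducible value near 100 supports the conclusion that loss of this gene caused the defect. A value near zero is a failure to complement. In that event, the student should confirm that the insert is intact and expressed, then look for effects on downstream genes or a second mutation.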